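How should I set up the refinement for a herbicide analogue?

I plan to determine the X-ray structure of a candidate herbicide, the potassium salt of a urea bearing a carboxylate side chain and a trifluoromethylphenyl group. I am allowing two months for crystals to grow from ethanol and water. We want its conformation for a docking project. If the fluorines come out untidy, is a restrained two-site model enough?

Find out whether they are fluorines before you split them. One trifluoromethylphenyl urea carboxylate salt changes its CF₃ into COOH over weeks of crystallisation from aqueous ethanol, and yours is similar enough that it could follow suit. Restraints can hold partial fluorines on oxygen density, and you would then dock the wrong molecule.

Save the mother liquor and some starting solid. Run both, along with a washed crystal, by high-resolution negative electrospray mass spectrometry, looking for a new ion 23.998 Da below the parent. Base the model on the crystal, as its composition need not match the liquor's.

If the crystal gives that ion, delete the group's terminal atoms and try a carboxyl group against the difference map. Expect two peaks about 123° apart on a planar carbon, at roughly 1.21 and 1.31 Å for an acid or 1.25 Å each for a carboxylate. Then revisit the protonation and potassium count.

Check the purity of any solutions stored for plant assays, and use your two-site model only if the crystal retains CF₃.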